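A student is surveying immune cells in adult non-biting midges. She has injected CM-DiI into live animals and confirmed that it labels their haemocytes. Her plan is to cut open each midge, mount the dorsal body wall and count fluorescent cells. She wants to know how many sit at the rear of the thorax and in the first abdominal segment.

**1. Why might her counts be too low?**

This region adjoins the flight muscles. In mosquitoes, fibres disrupted by dissection take up CM-DiI, and their fluorescence conceals neighbouring haemocytes.

**2. What should she do instead?**

She should chill each labelled midge, restrain it uncut with its back upward and wings aside, and count through the dorsal cuticle without squeezing the thorax.

**3. Does this certainly apply to midges?**

No, the evidence comes from mosquitoes. She can count intact midges, dissect and recount the same individuals, and look for fewer cells alongside newly fluorescent muscle.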